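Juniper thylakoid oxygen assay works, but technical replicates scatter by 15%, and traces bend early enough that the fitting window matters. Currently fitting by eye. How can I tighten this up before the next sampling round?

Replace fitting by eye with one fixed rule. Try linear regression from 5 to 20 seconds after lamp on, subtracting the preceding dark slope. Test it on your existing traces, choosing a window that clears the electrode lag and ends before the bend, then lock it for all samples. Refitting will also show how much scatter came from the fitting.

Next, reduce the bend. Try half the light, keeping it only if the initial rate holds, and compare fresh acceptor at your usual and double concentration. Aim for about 10 µg chlorophyll per mL. If less light straightens the trace, photoinhibition is likely, whereas improvement with more acceptor indicates depletion.

Light-driven oxygen uptake also bends traces in pine, especially after cold, and may do so in juniper. Compare an aliquot in air with one bubbled to zero oxygen with nitrogen before and just after adding thylakoids. If purging gives a higher, straighter trace, purge every sample.

Remaining scatter is usually from settling or ageing thylakoids. Keep them dark on ice, mix gently before every withdrawal and pipette at least 10 µL with a cut tip. Standardise temperature, stirring and dark equilibration, and exclude bubbles.

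Before sampling, run six replicates of one prep, aiming for a CV of 5 to 10%. If rates fall with run order, assay sooner after isolation and add 1 to 2% PVP to the grinding buffer against juniper phenolics.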